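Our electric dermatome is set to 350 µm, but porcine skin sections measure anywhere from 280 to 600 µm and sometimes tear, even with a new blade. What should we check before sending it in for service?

Check how the skin is held and measured first. A spread that wide, with tearing despite a new blade, usually comes from tissue moving under the head. I'd work through these in order:

- Support and tension are the likeliest problem. Clip the hair, trim the underside level, and pin the skin taut on a firm, flat board. Use strips wider than the cut, since edges and folds give thick patches and tears.
- Tissue condition matters almost as much. Warm, floppy skin bunches, while partly frozen skin cuts unevenly, so use it evenly thawed but cold. Confirm it wasn't scalded at the abattoir, which weakens the epidermis.
- Drag or changing pressure can cause both symptoms. Wet the surface with saline, start the motor before contact, and advance steadily at the recommended angle, usually 30 to 45 degrees. Have a colleague lift the emerging sheet without pulling.
- Measurement can add scatter, because calipers squash skin and soaking swells it. Measure promptly between two glass slides, subtract their thickness, and ignore the first and last centimetre of each strip.
- Assembly faults are quick to exclude. With the power disconnected, check that the blade is the correct type, properly oriented and seated on the drive pin. Look for trapped tissue, a bent width plate or unevenly tightened screws.

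To separate the causes, cut three strips from one well-pinned piece and measure left, centre and right at several points. Variation along a strip suggests technique or tissue, whereas one consistently thicker side suggests misalignment or a tilted hand. Have a second operator repeat it, and check the gap with feeler gauges if the manual allows.

Send it for service if the same side stays thick for both operators, the depth lever slips, or the motor slows or stutters on a good power supply. Meanwhile, measure every disc, keep intact ones within a preset range such as 300 to 400 µm, and balance thicknesses across groups.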